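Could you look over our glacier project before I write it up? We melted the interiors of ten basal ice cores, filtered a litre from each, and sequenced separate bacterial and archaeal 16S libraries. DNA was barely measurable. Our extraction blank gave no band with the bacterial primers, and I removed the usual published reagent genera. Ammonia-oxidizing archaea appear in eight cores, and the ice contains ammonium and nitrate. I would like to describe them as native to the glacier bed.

Nothing you have done yet tests where those archaea came from. Archaea turn up in extraction blanks, but published lists derive mainly from bacterial surveys, so they would survive your filter whatever their origin. Suitable nitrogen chemistry cannot settle that, and your bacterial PCR could not see them.

1. Amplify the extraction blank, a no-template control, and any coring or melting controls with both primer sets. Sequence them even without bands. If the blank is gone, leftover reagents from the same lots are a partial substitute.

2. In the unfiltered data, compare each ammonia oxidizer variant between ice and controls at single-nucleotide resolution, recording counts and prevalence.

3. Before rejecting a shared variant, check whether a neighboring or co-sequenced sample rich in it could have leaked into the blank.

4. Confirm the important variants in independent extractions.

Call variants that recur in ice and are absent from suitable controls probable residents. Call those comparably represented in controls possible contaminants. If you cannot obtain archaeal controls, report the detection and say that its origin is unresolved.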